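Anyone preparing bacterial extract for protein synthesis might expect more sonication to release more activity. At about twice the optimal energy, however, the extract makes less protein, possibly because interfering debris and nucleic acids escape too. A warm incubation and another spin help to restore it.

Gene amplification in yeast also punishes excess. Cutting one DNA strand on each side of a repeated gene adds copies, but two powerful cuts can do worse than an unequal pair, perhaps by preventing useful repair. Both processes work best below maximum effort.

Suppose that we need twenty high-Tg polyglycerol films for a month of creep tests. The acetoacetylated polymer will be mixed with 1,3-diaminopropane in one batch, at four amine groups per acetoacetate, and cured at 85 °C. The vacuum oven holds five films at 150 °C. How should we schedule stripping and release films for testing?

The feed, like the sonication energy or cutting strength, is past its optimum, so all twenty films would have a needlessly low Tg. Unlike the extract, they have no established rescue step. Surplus 1,3-diaminopropane bound at one end probably forms six-membered aminals on its own enamine, and these non-crosslinking rings persist through stripping. Settle the ratio before booking the oven.

1. Reserve the first load for pilots at 1.0, 1.2, 1.5, 2 and 2.5 amines per acetoacetate.
2. Measure Tg and swelling, expecting the best result near 1.2.
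3. Mix the main batch at the best ratio, and strip it in four identical loads.
4. Release films on Tg and swelling. Nitrogen content can pass even when Tg is depressed.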